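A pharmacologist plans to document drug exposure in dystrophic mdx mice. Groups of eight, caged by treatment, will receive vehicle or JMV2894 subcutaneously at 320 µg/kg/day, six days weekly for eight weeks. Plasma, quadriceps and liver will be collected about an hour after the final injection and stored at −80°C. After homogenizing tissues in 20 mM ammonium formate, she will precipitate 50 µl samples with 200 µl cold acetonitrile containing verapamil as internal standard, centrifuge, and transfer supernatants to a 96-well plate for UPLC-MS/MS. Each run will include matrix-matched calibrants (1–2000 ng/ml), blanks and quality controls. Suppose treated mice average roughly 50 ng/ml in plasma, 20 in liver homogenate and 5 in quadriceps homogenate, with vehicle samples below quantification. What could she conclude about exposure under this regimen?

She could conclude that subcutaneous JMV2894 reaches the circulation and is measurable in liver and quadriceps about an hour after the last dose of the eight-week regimen. Provided both tissues were homogenized at the same ratio of tissue to buffer, the level in muscle is about a quarter of that in liver.

All three means lie within the calibration range, with even the quadriceps value five times the lowest standard. Matrix-matched calibrants account for differences in recovery and ion suppression between plasma and tissues, and the quality controls check each run's accuracy. The size of the result is also reasonable. A dose of 320 µg/kg spread through roughly a litre per kilogram would give about 300 ng/ml before any elimination, so 50 ng/ml at an hour is plausible.

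With a muscle signal of only 5 ng/ml, it is natural to ask whether stray drug could be responsible. To produce this pattern, however, contamination would have to reach the treated samples consistently while sparing the vehicle samples and blanks. Vehicle tissues pass through the same homogenization, precipitation and analysis, so contaminated reagents or equipment should show up in them, and appreciable injector carryover would appear in the blanks. Caging by treatment also prevents transfer between the groups. With the vehicle samples below quantification, contamination is not a credible explanation.

She can report approximately 50 ng/ml in plasma, 20 ng/ml in liver homogenate and 5 ng/ml in quadriceps homogenate as concentrations one hour after dosing, giving the spread across the eight mice and converting the tissue values to ng/g using her homogenization ratio.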